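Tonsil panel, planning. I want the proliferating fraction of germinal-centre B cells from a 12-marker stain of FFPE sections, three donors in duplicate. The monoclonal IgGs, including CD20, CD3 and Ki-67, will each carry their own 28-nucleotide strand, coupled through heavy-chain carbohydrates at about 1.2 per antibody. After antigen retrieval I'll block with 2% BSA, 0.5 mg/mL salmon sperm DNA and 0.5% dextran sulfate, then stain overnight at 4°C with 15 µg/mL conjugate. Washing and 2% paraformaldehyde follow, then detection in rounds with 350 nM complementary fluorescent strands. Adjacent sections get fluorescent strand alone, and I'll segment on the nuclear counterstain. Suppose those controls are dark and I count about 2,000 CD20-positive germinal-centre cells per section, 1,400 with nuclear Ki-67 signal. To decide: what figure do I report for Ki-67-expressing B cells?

The main concern with a nuclear marker is that DNA-tagged antibodies can stick to nuclei through their tags, by electrostatic binding or by pairing with DNA exposed during retrieval. Sections given fluorescent strand alone cannot reveal this, because they contain no conjugate. Here, however, each antibody carries only about one short strand, and the block supplies both competitor DNA and dextran sulfate, which suppress those interactions. Substantial sticking would also affect nuclei generally and would probably appear with the CD20 and CD3 conjugates. The existing images provide a check, since mantle-zone B cells should be overwhelmingly Ki-67 negative and CD20 should outline membranes. An artefact large enough to generate hundreds of false positives is unlikely under these conditions.

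A second concern is assigning membrane CD20 to nuclei in such crowded tissue. Follicular T cells and other neighbours, which are mostly Ki-67 negative, can borrow CD20 signal and inflate the denominator. If roughly 100 to 200 of the 2,000 cells were misassigned negatives, the true fraction would be about 74 to 78%. That is a modest shift, and excluding clearly CD3-positive cells will limit it.

The count itself gives 1,400 divided by 2,000, or 70%. This is biologically reasonable for whole reactive germinal centres, which combine an intensely proliferative dark zone with a less proliferative light zone.

The figure to report is about 70% of CD20-positive germinal-centre B cells expressing Ki-67, or about 1,400 per 2,000 cells scored. The duplicate sections should be averaged within each donor and the three donor values shown. It is properly described as the Ki-67-positive growth fraction, since it includes cycling cells outside S phase and mitosis.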